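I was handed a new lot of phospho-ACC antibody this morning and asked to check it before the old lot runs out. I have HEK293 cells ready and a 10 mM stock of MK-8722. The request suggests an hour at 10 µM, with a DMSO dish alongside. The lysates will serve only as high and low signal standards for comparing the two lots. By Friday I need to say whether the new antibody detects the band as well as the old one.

Most people would simply use the suggested 10 µM and run both antibodies side by side. Is there any reason for me to do otherwise?

I know that this much MK-8722 can slow respiration, so some AMPK activation may come through AMP. If I were attributing a response to allosteric binding, I would find the lowest effective dose, probably 1 µM or less, and watch for rising Thr172 phosphorylation. But these lysates are only antibody standards. The phosphorylated epitope on ACC is identical however the kinase was activated, and I am making no claim about mechanism. The suggested dose is fine.

I will dilute the stock 1:1,000 into medium and give the other dish 0.1% DMSO. After an hour, I will lyse both quickly on ice with phosphatase inhibitors. Then I will load duplicate dilution series, probe one with each lot and image them together, checking total ACC for loading. If the new lot gives the same band with comparable sensitivity and background, I will approve it.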